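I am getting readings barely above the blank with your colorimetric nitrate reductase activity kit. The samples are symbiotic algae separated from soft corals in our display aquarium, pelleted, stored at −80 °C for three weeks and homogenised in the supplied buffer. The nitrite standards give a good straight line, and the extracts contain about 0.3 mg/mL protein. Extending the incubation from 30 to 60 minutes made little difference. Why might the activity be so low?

The likeliest reason is that the algae contain very little nitrate reductase. Symbionts living in coral rely largely on ammonium from the host, which suppresses the enzyme even when the tank water contains nitrate. Your standards show that the colour reagents work, but they do not test extraction or the enzyme reaction.

The next possibility is poor cell breakage. These algae often survive ordinary homogenisation, and some of your 0.3 mg/mL may be coral protein. Check the homogenate under a microscope. If most cells are intact, beat with 0.5 mm glass beads for five 30-second bursts, cooling on ice between them, and use less buffer to reach 1 to 2 mg/mL.

Activity may also have been lost during handling. Three weeks at −80 °C is usually fine, but a slow separation or time spent thawed can be damaging. Collect a few hours into the light period, work quickly, snap-freeze, and assay immediately after extracting with protease inhibitors. Prepare the NADH or other specified cofactor fresh, and avoid adding extra because it can interfere with colour development.

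The quickest way to distinguish these is to run purified nitrate reductase as a positive control, alone and mixed with your extract. Symbiont cultures kept on nitrate make poor controls, as they too can contain very little enzyme. If the control fails, suspect the cofactor or reaction conditions. If it works alone but drops in the mixture, your extract is interfering, so wash the cells more thoroughly and use a desalting spin column. If both work and your cells are well broken, compare a fresh preparation with a frozen one, using boiled extract blanks. Low readings in both point to naturally low activity.

In that case, try inducing the enzyme, which builds up when starved cells meet nitrate again. Leave fragments unfed for two weeks, then hold them in nitrogen-depleted seawater for 24 hours. Put freshly isolated cells under their usual lighting in ammonium-free seawater with 50 µM nitrate. Assay at 0, 3 and 6 hours, since the rise can be brief and may differ in soft corals. This shows their capacity to make the enzyme. Low readings do not rule out nitrate use within the coral, for which nitrogen-15 labelling is more sensitive.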